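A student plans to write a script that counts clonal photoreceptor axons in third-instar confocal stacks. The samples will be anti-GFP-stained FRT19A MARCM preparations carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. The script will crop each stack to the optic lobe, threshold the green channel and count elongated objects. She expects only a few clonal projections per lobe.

**1. What will the script miscount?**

It will include Bolwig's nerve, which is GFP-positive here despite Gal80. That adds one false projection to each small total.

**2. Why does cropping make this hard to correct?**

It removes the identifying anatomy. The nerve comes from near the mouth hooks and crosses the eye disc without any cell bodies there.

**3. What should the script do instead?**

It should load disc, stalk and lobe together, mask the nerve without rejecting the stack, and count only paths connected to GFP-positive cell bodies in the disc.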